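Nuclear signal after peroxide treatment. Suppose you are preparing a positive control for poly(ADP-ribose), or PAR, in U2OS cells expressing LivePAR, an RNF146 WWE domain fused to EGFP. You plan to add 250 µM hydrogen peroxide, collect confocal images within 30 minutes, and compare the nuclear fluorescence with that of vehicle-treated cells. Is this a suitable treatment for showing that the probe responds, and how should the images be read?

These images arise when peroxide damages DNA, PARP enzymes build PAR at the breaks, and the WWE domain carries its fluorescent tag to the new polymer. The microscope records where the probe has gathered.

Peroxide dose does become a problem with a related tool, the sensor in which WWE domains bring two luciferase fragments together. In U2OS cells treated for 30 minutes, its luminescence climbs over about 12.5–50 µM and is suppressed at higher concentrations, so a few hundred micromolar can make a good sensor look weak. Your probe, however, is LivePAR, read by fluorescence, and it reports PAR at 250 µM peroxide. The conventional dose is appropriate.

Dilute the peroxide fresh, treat the cells at 250 µM, and image treated and vehicle dishes with the same laser power and detector settings. Subtract background and measure the probe's nuclear accumulation in the same way for both groups. Read increased accumulation in the treated cells as the expected PAR response, and keep this treatment as your positive control.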